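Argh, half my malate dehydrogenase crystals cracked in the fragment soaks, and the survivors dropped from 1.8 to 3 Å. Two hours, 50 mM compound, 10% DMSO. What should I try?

Try 5% DMSO and 20 to 25 mM compound for 20 to 30 minutes first. Solvent or osmotic shock is the likeliest cause, so make the soak without diluting the mother liquor, raise the precipitant slightly and add it in two or three steps.

To find the culprit, soak a few crystals each in 0, 5 and 10% DMSO without compound for two hours, and check their diffraction. If even the zero suffers, fix the soak buffer, drop drying or cryoprotection. If damage follows DMSO, stay below that limit or try ethylene glycol stocks, which also help cryoprotect.

If the blanks all survive, blame the compounds. At 50 mM, acids and amines can overwhelm the buffer, so check the pH, buffer at 100 mM or more and drop to 10 mM for offenders. Cracking with only particular fragments at the right pH may mean real binding, since malate dehydrogenase has a mobile active-site loop. Co-crystallise those at 5 to 10 mM with seeds.

If your crystals grew with NAD or NADH, keep it in every solution. If they are apo, growing them with 2 mM cofactor may give a sturdier form, though it blocks that pocket. As a last resort, a few minutes of glutaraldehyde vapour can toughen the lattice.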